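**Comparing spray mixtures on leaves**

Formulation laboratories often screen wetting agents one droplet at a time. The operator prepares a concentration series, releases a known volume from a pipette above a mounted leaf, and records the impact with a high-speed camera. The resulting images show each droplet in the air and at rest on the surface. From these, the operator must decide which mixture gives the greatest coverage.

Each recorded droplet forms at a pipette tip, where surfactant can stabilise pockets of air. The camera measures the outline of liquid and air together. Dividing the spread diameter by this measurement, as the conventional spreading factor does, penalises bubbly droplets. Because these tend to be commoner in concentrated mixtures, the best spreader can appear the worst.

The sound basis for comparison is wetted area at equal liquid volume and release height. Measure the area A from above at a fixed time after settling, and order the mixtures by it. Give the improvement at each concentration step, as more surfactant does not always help. Where normalisation is required, obtain the reference diameter from the dispensed volume, Dₗ = (6V/π)^(1/3), and quote √(4A/π)/Dₗ. The conventional factor remains valid wherever imaged diameters match Dₗ.

Knowledge of this effect is qualitative and confined to one surfactant and one leaf species. Examine your own pre-impact images, weigh a batch if droplets are oversized but clear, and see whether the order holds without the bubbly ones. A bench ranking does not establish performance from a nozzle.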